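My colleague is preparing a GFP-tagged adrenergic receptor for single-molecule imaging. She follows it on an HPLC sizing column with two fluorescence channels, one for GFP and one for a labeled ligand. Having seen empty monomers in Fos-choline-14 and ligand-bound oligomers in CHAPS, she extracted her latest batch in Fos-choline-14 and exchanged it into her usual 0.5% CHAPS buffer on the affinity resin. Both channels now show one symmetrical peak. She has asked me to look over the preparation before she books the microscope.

The exchange is the step I would change. Removing Fos-choline-14 in favor of CHAPS returns the receptor to conditions that favor oligomers, and these can carry ligand and elute symmetrically. Matching fluorescence peaks therefore do not establish that she has monomers. Leaving a little Fos-choline-14 behind is unlikely to help, because even a four- or fivefold excess of CHAPS promotes oligomers or aggregates.

She should have both detergents present from the start, with CHAPS never the larger share by weight. It can preserve binding at 0.1%, far under its critical micelle concentration of about 0.5%, as the micelles come from Fos-choline-14.

For the repeat, her base buffer should contain 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM ligand and cholesteryl hemisuccinate at a tenth of the detergent mass. She should treat membranes (2 mg/mL protein) with 0.25% Fos-choline-14, 0.1% CHAPS and 1 mM PMSF for five minutes at room temperature, then clear them at 100,000 × g for 45 minutes. Affinity purification and sizing should both use 0.1% Fos-choline-14 plus 0.1% CHAPS. She should collect the monomer peak and verify its particle dimensions by negative-stain electron microscopy.

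Next comes saturation radioligand binding on a portion diluted into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, with gamma globulin and PEG precipitation before filtering. Multiplying Bmax in pmol/mg by the fusion's mass in kDa and dividing by a million estimates the active share, which may be a small minority of her fluorescent spots. Affinities should be checked against mammalian membranes, and G protein activation tested in nanodiscs.

These conditions rest on melatonin receptor MT1 and few mixtures. Her HPLC makes them easy to refine: she can vary CHAPS at constant Fos-choline-14 and adopt the smallest amount that keeps specific ligand signal on the monomer peak.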